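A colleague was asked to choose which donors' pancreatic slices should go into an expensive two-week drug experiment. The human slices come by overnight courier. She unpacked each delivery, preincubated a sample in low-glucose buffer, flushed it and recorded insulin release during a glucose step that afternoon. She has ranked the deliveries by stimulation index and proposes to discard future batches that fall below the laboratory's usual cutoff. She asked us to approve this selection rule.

Review: The rule risks throwing away good tissue. Freshly cut slices pass through a period of weak glucose responsiveness, and newly delivered ones respond about as poorly. Preincubation and flushing seem too brief to overcome this, so her ranking may reflect handling as much as donor function.

She should make the decision the following day, about 24 hours after arrival. Until then, the slices belong on gas-permeable perfluorocarbon dishes coated with collagen and fibronectin, since submerged transwells can starve their cores of oxygen. Each 35 mm dish takes up to three slices in 1 mL of medium with protease inhibitors. She should incubate them in humidified air at 30 °C and feed them every 8–12 hours.

She can then run her usual washes and perifusion, divide each fraction's insulin by the basal mean, and judge the batch alongside its absolute secretion and KCl response. Her existing rankings cannot be corrected arithmetically. Recovery after transport is inferred from limited evidence on cutting, so she should test adjacent slices on both days for the next few deliveries.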